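When does repeating a measurement test it? Long DNA repeats sized by PCR give peaks that shift between reactions, possibly because few long templates amplify. Reinjecting one product into the analyser reproduces its peaks, chance bumps included. Repetition tests only the steps that are actually done again.

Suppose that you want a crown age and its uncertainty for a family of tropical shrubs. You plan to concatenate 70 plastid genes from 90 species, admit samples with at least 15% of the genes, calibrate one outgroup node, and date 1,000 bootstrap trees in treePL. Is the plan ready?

Here, too, repetition begins after the material has been prepared, so variation from preparation goes uncounted.

| Repeat sizing | Dating |
|---|---|
| One PCR product | One filtered alignment |
| Reinjections | Bootstrap trees |
| Overtrusted peak | Overprecise age |

The match has a limit. PCRs vary by chance, whereas an unchanged pipeline returns essentially the same alignment, so you must vary it deliberately.

The plan is incomplete, because processing can shift an age far beyond its bootstrap interval without disturbing the backbone. Use two alignment methods, one codon-aware, and add 50% and 80% completeness thresholds. Holding the calibration constant, repeat branch-length estimation, smoothing selection and dating for every combination. Tabulate all intervals, choose a preferred estimate by data quality, and headline the sensitivity range.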